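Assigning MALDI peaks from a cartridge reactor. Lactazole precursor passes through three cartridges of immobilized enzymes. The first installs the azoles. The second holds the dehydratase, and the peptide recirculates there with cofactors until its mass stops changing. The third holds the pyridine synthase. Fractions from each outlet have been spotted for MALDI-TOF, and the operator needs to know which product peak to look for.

Look first near m/z 1383.4, the singly protonated ion of Dha4-lactazole, 18 Da below the natural compound. Searching only at the native mass would find a minor product.

The second cartridge contains no macrocyclase to capture the peptide before slow sites react. Existing azoles do not block dehydration, so given enough time, all five free serines lose water, including the one normally spared.

Compare the first two outlets. A drop of about 90 Da means five dehydrations, whereas the native pattern needs 72 Da. Subtract the leader amide and 18.011 Da from the neutral mass at the second outlet, then add a proton. Inspect 1383.4, 1401.4 and 1419.4, and locate the extra dehydration by MS/MS. Expect the heaviest form to dominate if the azole-bearing peptide instead meets dehydratase and synthase simultaneously.

For native lactazole, expose unmodified precursor to all the enzymes in one vessel, and confirm against a standard. The kinetic explanation is inferred, and immobilization may change rates, so let the outlet masses settle the assignment.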